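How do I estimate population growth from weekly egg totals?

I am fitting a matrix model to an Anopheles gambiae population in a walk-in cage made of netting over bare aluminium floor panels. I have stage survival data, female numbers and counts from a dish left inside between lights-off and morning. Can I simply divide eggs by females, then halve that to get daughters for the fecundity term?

**Best answer:** Collect fresh counts first, with the dish near the resting shelter and a weak lamp pointing at it from dusk to morning. Without that light, gambiae in large cages often scatter eggs over shiny floors. Your calculation would then understate fecundity and potential growth, and no established multiplier repairs it.

The lamp is backed by experience in just one facility, so check recovery by scaling up egg counts from previously cleaned floor patches. Add those eggs to the dish total, then divide by females and halve as you proposed.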